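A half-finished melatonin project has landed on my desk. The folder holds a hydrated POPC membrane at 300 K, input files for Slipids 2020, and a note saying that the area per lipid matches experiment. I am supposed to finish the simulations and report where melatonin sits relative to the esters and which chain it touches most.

That note can't distinguish this release from original Slipids. The update gets headgroups and glycerol closer to NMR, yet multiplies the sn-1 order error by about four and loses the ester stagger.

I'll put two questions to bare membranes built with each. Is the sn-1 ester closer to the center than sn-2, beyond block-averaged noise? Does upper-chain order, S = ⟨3cos²θ − 1⟩/2 for C–H angle θ to the normal, follow NMR without sn-1 C2 or C3 splitting above 0.02? Both should point to the original. Melatonin's response is unknown, so I'll verify any chain preference under both.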